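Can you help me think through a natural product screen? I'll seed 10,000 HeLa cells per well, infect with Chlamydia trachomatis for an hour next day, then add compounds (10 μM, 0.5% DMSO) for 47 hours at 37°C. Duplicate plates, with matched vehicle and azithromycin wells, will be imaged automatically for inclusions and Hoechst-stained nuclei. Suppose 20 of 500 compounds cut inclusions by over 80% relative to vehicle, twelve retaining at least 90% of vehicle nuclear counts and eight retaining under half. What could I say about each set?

Let's imagine that our hits later prove wrong although the vehicle and azithromycin wells looked fine, and ask what we could have missed.

Could two days in DMSO have harmed the cells? Normalization would hide an effect shared by every well, but HeLa cells generally tolerate 0.5% with little loss of growth. To mislead us, it would have to damage the monolayer badly or strongly sensitize it to particular compounds. With healthy vehicle wells full of inclusions, that is unlikely, and a small shared effect cannot explain a fivefold drop relative to those wells.

Could normal nuclear counts conceal harm to the host? Assuming 96-well plates, we would have roughly 15,000 to 20,000 cells at dosing and perhaps 40,000 to 50,000 at confluence. Vehicle wells may level off, allowing mildly slowed cells to catch up. Still, outright arrest or substantial killing should leave us well below 90%, and losing a tenth of the cells cannot account for losing four fifths of the inclusions. A subtler change in host metabolism could starve Chlamydia while preserving nuclei. That is plausible for some natural products, but it would still be real inhibition, with the target left open.

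So we can call the twelve candidate antichlamydial compounds that strongly reduce inclusions at 10 μM without appreciable host cell loss. They deserve priority for dose-response curves, an independent viability measurement and infectious progeny assays. The eight are cytotoxic or cytostatic under these conditions, and because Chlamydia needs functioning host cells, their low inclusion counts do not establish selective activity. We would set them aside unless lower doses separate inclusion loss from cell loss.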